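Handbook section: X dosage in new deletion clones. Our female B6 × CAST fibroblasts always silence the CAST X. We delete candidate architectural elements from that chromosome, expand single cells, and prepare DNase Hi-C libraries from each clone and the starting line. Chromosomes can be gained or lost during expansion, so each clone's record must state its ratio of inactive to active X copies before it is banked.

A quick tally of all reads could condemn a normal clone as partly trisomic. Intrachromosomal pairs exaggerate the inactive X, sometimes more after structural editing, so dividing by the starting line can leave a false gain.

1. Take deduplicated pairs with both ends at MAPQ 30 or higher, to limit amplification and mapping errors.
2. Keep only pairs joining different chromosomes, excluding X–X pairs. This step matters most because it removes the inflated counts.
3. Call each end CAST or B6 from its own SNPs, since a mate on another chromosome cannot identify it.
4. Exclude autosomes with outlying CAST/B6 ratios, because even the starting line may be aneuploid.
5. Divide the X's CAST/B6 ratio by that of the summed remaining autosomes to correct mapping bias.
6. Compare the result with individual autosomes normalized likewise, which show the noise. Balance gives about 1, an extra inactive X 2, and an extra active X 0.5.
7. Confirm by karyotype, because 2:2 also gives 1 and this procedure has had limited validation.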